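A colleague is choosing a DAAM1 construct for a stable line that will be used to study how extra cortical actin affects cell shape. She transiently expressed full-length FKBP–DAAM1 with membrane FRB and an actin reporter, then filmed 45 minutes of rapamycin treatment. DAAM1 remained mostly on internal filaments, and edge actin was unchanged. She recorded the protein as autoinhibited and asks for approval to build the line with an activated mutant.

Hold off on choosing the mutant. DAAM1 hardly reached the membrane, so these movies cannot show whether it is active there. Actin appears to retain the full-length protein, which can shift actin toward the edge without an activating mutation once it is relocated.

Confirm the drug and anchor with free FKBP in another color. If that moves, take a baseline and apply 1 µM rapamycin plus 500 nM latrunculin A to dismantle the filaments holding DAAM1. Collect a frame at least every minute. When small actin nodes and membrane DAAM1 are both visible, usually at 15–20 minutes, remove the latrunculin with three warm washes in about three minutes. Keep 1 µM rapamycin in the washes and final medium. Film regrowth at once and for tens of minutes.

Keep full-length DAAM1 as a candidate if the edge gains more actin than after the same pulse without rapamycin. Support for this approach comes from few cells, so verify it in hers. Any later shape measurements will also describe cells recovering from depolymerization.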